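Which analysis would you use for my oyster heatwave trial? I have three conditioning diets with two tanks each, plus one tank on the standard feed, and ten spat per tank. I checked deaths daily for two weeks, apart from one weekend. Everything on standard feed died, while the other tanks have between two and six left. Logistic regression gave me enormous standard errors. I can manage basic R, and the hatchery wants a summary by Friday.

I'd report day 14 survival by tank and diet, with Kaplan-Meier curves for illustration. Your standard errors exploded because every standard feed spat died, which is called separation.

For estimates, use bias-reduced logistic regression with one row per tank. Load brglm2 and run `glm(cbind(alive, dead) ~ diet, family = binomial, data = tanks, method = "brglmFit")`. Treat the intervals as optimistic, since spat sharing a tank aren't independent.

The missed weekend doesn't affect final survival. For the curves, assign those deaths to Monday and say so.

Tell the hatchery that 20 to 60% survived in conditioned tanks against none on standard feed. That is worth following up, but one control tank can't separate diet from a tank problem. Confirming a benefit or ranking the diets would need a repeat with at least four tanks each, including standard feed, since some controls may survive next time. If tanks are short, test fewer diets.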